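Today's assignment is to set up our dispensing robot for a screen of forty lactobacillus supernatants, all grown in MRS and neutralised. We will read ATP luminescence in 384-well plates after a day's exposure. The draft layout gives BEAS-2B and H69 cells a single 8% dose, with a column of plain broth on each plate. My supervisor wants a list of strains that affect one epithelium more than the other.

That broth column will not save the screen if its cells are mostly gone, because every ratio would have a tiny, unstable denominator. By MTT, around 3% MRS can halve the BEAS-2B signal in 24 hours, against around 30% for H69. Those estimates are thinly supported and ATP may behave differently, so I need a pilot plate.

I will dispense pH-matched sterile broth in twofold steps from 4% to 0.0625% on both lines, adding doses towards 40% for H69. Cell number, medium and timing must match the screen. For each well I will compute 100 × (treated − blank)/(untreated − blank), then find the highest broth dose that keeps each line near 90%.

The lower of those two limits governs the whole comparison, even if it is well under 1%. Beneath it, I will divide each supernatant's viability by that of equally diluted broth, and display both relative to untreated wells. A strain that simply tracks the broth does not make my list.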